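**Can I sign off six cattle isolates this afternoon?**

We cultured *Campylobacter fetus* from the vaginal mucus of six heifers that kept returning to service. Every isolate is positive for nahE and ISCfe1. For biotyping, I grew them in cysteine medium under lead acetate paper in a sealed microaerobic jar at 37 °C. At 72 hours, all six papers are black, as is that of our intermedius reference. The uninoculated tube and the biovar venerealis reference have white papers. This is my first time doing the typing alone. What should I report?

Yes, sign them off as *C. fetus* subsp. *venerealis* biovar intermedius.

A 72-hour reading causes trouble when a test isolate's paper is still white. Roughly one intermedius isolate in five produces H₂S too slowly to show by then, so negatives need more work. All six of yours have already blackened, and further incubation would not change their assignment. Here is the sequence to check as you write up.

1. Confirm the subspecies with both nahE and ISCfe1, as you have. Both matter because subsp. *fetus* usually makes H₂S too, and *C. hyointestinalis* can carry ISCfe1. Glycine tolerance is not a dependable substitute. Retesting with ISC2 primers is for nahE-positive isolates that are negative with the older ISCfe1 primers, so you can skip it.

2. Check the culture conditions. Cysteine medium with a lead acetate strip, held microaerobically at 37 °C in a sealed container, is the right setup.

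3. Check the controls. Contamination can darken a strip, and your clean uninoculated tube argues against that. Both reference strains also behaved as they should.

4. Interpret the papers. Blackening at 72 hours shows H₂S production from cysteine, which indicates intermedius. Biovar venerealis lacks part of its L-cysteine transporter and leaves the paper white.

5. Decide whether anything needs following up. A negative isolate would stay pending until day five and, if unchanged, go to the transporter PCR, which gives 714 bp for intermedius and 310 bp for venerealis. You have no such isolate, so you need neither the wait nor that PCR.

6. State the method and time. You could write, "Subspecies was established by nahE and ISCfe1 PCR. Biovar intermedius was assigned by H₂S production in cysteine medium, detected with lead acetate paper at 72 hours."

Send the report this afternoon, since the herd's veterinarian needs to act on bovine genital campylobacteriosis.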